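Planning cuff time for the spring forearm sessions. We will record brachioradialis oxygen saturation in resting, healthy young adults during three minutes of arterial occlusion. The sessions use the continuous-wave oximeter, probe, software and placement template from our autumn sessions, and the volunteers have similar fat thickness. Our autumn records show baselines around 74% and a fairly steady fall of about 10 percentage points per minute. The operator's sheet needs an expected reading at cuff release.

1. Check where the rate came from. Desaturation rates depend strongly on the instrument, so a slope calculated from oxygen consumption, or carried from a continuous-wave device to a time-domain one, can mislead badly. Ours comes from the same device, probe and muscle in similar people, so use it unchanged.

2. Subtract rate times duration from baseline, since our traces fall steadily: 74 − 10 × 3 = 44%. Enter that on the sheet.

3. Confirm loss of the finger pulse as usual, because the estimate assumes complete occlusion.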